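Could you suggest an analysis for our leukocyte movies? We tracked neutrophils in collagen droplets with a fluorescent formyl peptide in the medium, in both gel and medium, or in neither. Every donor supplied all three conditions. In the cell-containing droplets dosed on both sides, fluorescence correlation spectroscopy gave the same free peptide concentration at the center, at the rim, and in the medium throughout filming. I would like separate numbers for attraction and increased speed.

You can use the droplets dosed on both sides as your directional control and subtract them.

That comparison becomes misleading when equal dosing leaves unequal free concentrations, as might happen if collagen adsorbs the attractant. The control then contains some chemotaxis, which subtraction takes away. Your spectroscopy shows that free peptide was uniform, with cells present and during recording, so that concern does not apply.

1. Use the same analysis window and frame interval, Δt, for every movie.
2. From each cell's distance r to the droplet center, obtain outward velocity, v = mean(Δr)/Δt. Obtain speed as s = mean(step length)/Δt.
3. Calculate attraction as v(medium only) − v(both). This compares two stimulated, motile populations, only one of which has a gradient to follow.
4. Calculate the speed increase as s(both) − s(neither).
5. Form each difference within a donor, then give its mean and confidence interval across donors.

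The movies you already have are sufficient for both estimates.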